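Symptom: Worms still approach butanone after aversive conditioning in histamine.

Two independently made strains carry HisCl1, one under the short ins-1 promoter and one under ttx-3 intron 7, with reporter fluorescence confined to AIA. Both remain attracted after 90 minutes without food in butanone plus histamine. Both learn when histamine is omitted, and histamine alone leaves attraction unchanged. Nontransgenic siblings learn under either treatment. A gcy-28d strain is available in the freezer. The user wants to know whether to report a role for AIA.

Likely cause: Silencing AIA is impairing learning, as the experiment was designed to detect.

What to consider: Narrow drivers can mislead when they leave learning intact, because other neurons may compensate or the silencing may be too weak. In that event, you would take a broader line that has a defect, knock down its HisCl1 in AIA, and look for recovery. Here, both narrow drivers already produce the defect, so there is no negative result to explain. Their agreement also makes an insertion effect or unnoticed expression in another cell unlikely.

Action: Leave the gcy-28d strain frozen and finish the ordinary analysis. For each strain, run a two-way ANOVA on chemotaxis index with odor conditioning and histamine as factors, and test their interaction. Use independently conditioned populations as replicates. Confirm that animals were washed three times and tested on histamine-free plates, and show the sibling controls alongside.

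Reporting: If the interaction holds in both strains, state that AIA activity during conditioning is needed for normal aversive butanone learning in your assay. Other odors and appetitive training need their own tests.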